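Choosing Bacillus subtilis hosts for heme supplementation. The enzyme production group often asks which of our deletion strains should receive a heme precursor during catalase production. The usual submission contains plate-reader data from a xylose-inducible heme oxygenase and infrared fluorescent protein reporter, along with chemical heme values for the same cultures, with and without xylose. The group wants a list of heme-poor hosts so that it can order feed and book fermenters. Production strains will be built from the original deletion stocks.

1. Hold the list until you have reporter-free measurements. The oxygenase consumes heme and may be made without xylose. A host can look deficient in every submitted measurement yet exceed its parent once the reporter is gone, so feed would go to the wrong strain.
2. Culture each candidate and its parent with induced reporter, uninduced reporter and no plasmid. Match medium, heme supply and harvest time, because each affects heme.
3. Assay heme per biomass and compute R = candidate/parent. Use the plasmid-free R for decisions, because it isolates the deletion.
4. Compute log(R with reporter) − log(R without), with a confidence interval from biological replicates. A clear departure from zero shows construct dependence.
5. Blot uninduced cells for tagged oxygenase, since leakage is a plausible cause.
6. Check plasmid-free cultures by both pyridine hemochrome and porphyrin fluorescence, subtracting an unheated blank to remove existing protoporphyrin signal. Mark conflicts as unresolved.
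7. Send confirmed deficits forward to feeding tests. Screening calls may well hold, but there is no known reversal rate or correction factor, so check each host.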